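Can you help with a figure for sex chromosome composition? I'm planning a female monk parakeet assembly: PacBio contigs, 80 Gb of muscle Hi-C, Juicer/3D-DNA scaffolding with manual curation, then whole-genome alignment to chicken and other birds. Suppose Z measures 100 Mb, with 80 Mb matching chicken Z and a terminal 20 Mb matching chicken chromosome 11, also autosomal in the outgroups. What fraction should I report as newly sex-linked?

The informative detail is that the chromosome 11 segment is autosomal in the outgroups as well as in chicken. That sets the direction of change: it was added to Z in the lineage leading to the parakeet.

Because the block is terminal, it is natural to wonder whether 3D-DNA simply attached an autosome to the end of Z. However, 80 Gb of Hi-C is roughly 65-fold coverage of a 1.2 Gb genome, and 20 Mb is a very large feature at that depth. A real fusion gives strong contacts across the junction that decay with distance. A wrongly attached autosome would form its own block, with contacts to Z dropping abruptly to the interchromosomal background. In a female, it would also have about twice the read depth of the old Z. An error that conspicuous is very unlikely to survive the manual curation you have planned.

**Report 20% of the assembled Z as newly sex-linked**, meaning 20 Mb out of 100 Mb, with the remaining 80% ancestral.

For the figure, draw one bar to scale, with 80 Mb labelled "ancestral Z" and the terminal 20 Mb in a second colour, labelled "added region, homologous to chicken chromosome 11". Mark the fusion point, and state in the legend that the percentages refer to assembled Z length.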